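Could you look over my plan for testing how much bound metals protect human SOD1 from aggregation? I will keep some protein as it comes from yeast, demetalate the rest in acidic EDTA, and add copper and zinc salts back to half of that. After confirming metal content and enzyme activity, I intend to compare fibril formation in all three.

Add a maleimide-PEG gel shift for all three samples. SOD1 reloaded this way loses most of its free cysteine labeling, which both your checks miss, and it reportedly can resist aggregation where yeast-metalated protein aggregates.

If yours does, dialyze some extensively against 0.1 M sodium acetate and 10 mM EDTA, pH 3.8. Verify metal removal, relabel, and repeat the identical aggregation test beside your original demetalated sample. If aggregation returns, credit metals, restricting that claim to modified protein unless labeling recovers. If only the original aggregates, switch to yeast-metalated protein and state its occupancy.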